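Can damage vanish from an image while remaining in the cell?

Microscopists count torn internal membranes by the arrival of a protein, galectin-8. In macrophages, the calcium chelator BAPTA-AM erases these spots although the damage persists, probably because the protein needs a local calcium leak to arrive. An apparent protection is really a failure of the marker. Any readout with requirements of its own can mislead when a treatment changes one of them.

Exercise.

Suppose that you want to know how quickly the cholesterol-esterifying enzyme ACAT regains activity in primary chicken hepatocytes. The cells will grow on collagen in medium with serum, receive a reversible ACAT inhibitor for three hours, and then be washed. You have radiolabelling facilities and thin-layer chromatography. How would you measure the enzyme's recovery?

Solution. Feeding the cells labelled oleate is tempting, but that readout needs a second ingredient, whose supply the treatment can alter. Cholesterol is to ester labelling what calcium is to galectin-8. The direction differs, however: the chelator removes something needed, whereas ACAT inhibition piles cholesterol up beside the enzyme. In mammalian lines, labelling after washout exceeds vehicle and exaggerates recovery. Suspect the same in these hepatocytes.

The microscopist can switch markers, but you need this particular reaction, so fix its cholesterol supply. At each time, solubilise cells in buffer with 2.5% CHAPS and 1 M KCl. Add 10 µL to 100 µL of phosphatidylcholine-taurocholate micelles containing excess cholesterol (1.8 mM), and assay with labelled oleoyl-CoA for ten minutes at 37°C. Inhibition by K-604 withstands this handling, but confirm that your compound still shows dose-dependent inhibition in lysates of unwashed cells. Pulse some intact wells alongside to test for overshoot, and report recovery from the micelle values, relative to time-matched vehicle.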